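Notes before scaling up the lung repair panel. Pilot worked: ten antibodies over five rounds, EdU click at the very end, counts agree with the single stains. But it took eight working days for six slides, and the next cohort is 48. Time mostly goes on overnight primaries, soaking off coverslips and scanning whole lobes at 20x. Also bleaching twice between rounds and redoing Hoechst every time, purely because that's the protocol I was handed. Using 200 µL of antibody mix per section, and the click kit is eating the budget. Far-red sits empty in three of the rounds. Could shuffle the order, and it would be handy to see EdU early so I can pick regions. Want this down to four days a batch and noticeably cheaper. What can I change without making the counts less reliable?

Four days looks realistic if I drop to four rounds, shorten the primaries and scan only selected regions. I'll run four batches of 12, with experimental groups balanced across them.

1. I'll fill the empty far-red slots with antibodies and keep the click last. Three marker channels over four rounds will hold all 11 targets, host species permitting. Clicked EdU can survive repeated borohydride bleaching, as AZDye 488 does in paraffin sections, making later markers in its channel look positive. Reserving that channel from round one would leave only eight antibody slots, so for an early look I'll click an adjacent section. A far-red azide might bleach, but I'd need a clean rescan at the next round's settings before reusing its channel.

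2. I'll try primaries for 1 to 2 hours at room temperature. Weak ones get grouped into the three nights I have anyway.

3. A hydrophobic barrier and humid chamber should bring 200 µL down to 50 to 80 µL at the same concentration, for the click mix too.

4. I can replace the kit with 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL fresh ascorbic acid in PBS, adding the ascorbic acid last and incubating for 30 minutes.

5. Mounting in 50 to 80% glycerol in PBS should let coverslips slide off in minutes.

6. I'll scan whole lobes once at 4x to 10x, then revisit saved positions at 20x. Picking EdU hotspots would inflate the counts, so I'll define injured and spared zones by morphology, sample each from a random grid and report any hotspots separately.

7. I'll bleach once with fresh solution wherever a rescan shows only background, and repeat Hoechst only when it fades enough to affect registration.

First I'll run this on two or three sections adjacent to the pilot ones, aiming for counts within about 10% with no consistent drift. Any marker that fails gets its old conditions back. I'll also time the scanning, since that will decide whether 12 slides fit into four days.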